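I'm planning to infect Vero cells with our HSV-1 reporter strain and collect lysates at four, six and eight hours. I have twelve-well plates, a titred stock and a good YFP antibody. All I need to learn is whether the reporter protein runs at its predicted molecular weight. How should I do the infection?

Timed lysates pool cells that may have progressed unequally, since starting together doesn't prevent later delays. HSV-1 expression begins over several hours even after synchronized entry, probably in large part because of variation inside the nucleus. That misleads when each sample is taken to represent one stage.

Your cells will doubtless be staggered too, but your answer is the position of a band. A late starter contributes less protein without changing its size.

Use the ordinary procedure. Bind at MOI 5 for an hour at 4°C, rocking every 15 minutes, wash once with cold PBS and incubate at 37°C. Run the lysates beside a size ladder and an uninfected control.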